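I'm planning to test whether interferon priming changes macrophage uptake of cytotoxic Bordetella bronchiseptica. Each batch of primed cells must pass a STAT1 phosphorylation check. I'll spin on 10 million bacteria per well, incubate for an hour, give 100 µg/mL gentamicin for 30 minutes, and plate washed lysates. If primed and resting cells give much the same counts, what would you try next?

Most people would blame inactive interferon, but your STAT1 check answers that. My concern is that detection in a whole sample is standing in for entry, so things that never crossed the boundary get included. Whole tsetse flies similarly test positive for parasites that they have only swallowed, exaggerating infection rates.

Your equivalent of the blood meal is the adherent bacteria that outlast gentamicin. Intracellular recovery can be about 1,000 colonies from your 10 million, so even slight survival could inflate both counts and conceal an effect of priming.

I would try 1 mg/mL. Your dose suits enteric bacteria, but this species can require ten times more in a 30-minute step. That isn't established for every isolate, so run your full inoculum through 0.25, 0.5, 1 and 2 mg/mL without cells, wash, and plate the lot. Use the lowest concentration that repeatedly gives no growth. Then infect without spinning, since injured macrophages admit the drug, and check that lactate dehydrogenase release stays at the level of uninfected controls.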